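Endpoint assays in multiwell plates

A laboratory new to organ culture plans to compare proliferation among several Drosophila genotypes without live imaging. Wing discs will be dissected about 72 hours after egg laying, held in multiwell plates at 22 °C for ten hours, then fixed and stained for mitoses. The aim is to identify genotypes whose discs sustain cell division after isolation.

An endpoint count depends on ten hours of successful culture, just as a movie does, so few mitoses need not indicate a genetic defect. Fill the wells with an established long-term disc medium containing 8.3 ng/ml adenosine deaminase. Informal laboratory experience supports this addition for young wing discs, and shows no apparent gain from methoprene, which can be omitted. If mitoses are scarce, divide siblings between enzyme and vehicle in a single medium batch on two days. Compare their ten-hour counts before concluding that the discs stop dividing of their own accord.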